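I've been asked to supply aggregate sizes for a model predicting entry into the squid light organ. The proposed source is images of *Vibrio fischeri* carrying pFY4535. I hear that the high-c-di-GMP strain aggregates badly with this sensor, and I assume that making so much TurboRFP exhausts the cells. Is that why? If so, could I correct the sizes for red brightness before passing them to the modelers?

The effect itself is known: in squid, this strain forms small, diffuse groups with the sensor and proper aggregates with constitutive GFP. My explanation is only a candidate, alongside plasmid loss and other features of the construct, so I have no basis for a brightness correction. An independent label gives me a reference whatever the cause. I'll keep the high strain's host ratio out of the model and send the modelers three-hour areas and counts, zeros included, from separate animals given strains carrying only pVSV102.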